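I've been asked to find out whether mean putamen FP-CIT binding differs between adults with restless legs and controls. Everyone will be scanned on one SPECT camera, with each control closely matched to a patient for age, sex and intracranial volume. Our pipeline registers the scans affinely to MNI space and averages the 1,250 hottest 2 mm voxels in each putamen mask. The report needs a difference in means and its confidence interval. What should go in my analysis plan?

A fixed hottest-voxel count can give smaller heads higher ratios after affine registration. That would matter if I were classifying individuals against a cutoff, or if one group had smaller heads than the other. I could then consider scaling the count by the native-to-template determinant to the power 0.6.

Here I only need a group difference, and the pairs are matched for head size, age and sex on one camera. The trend, whatever its source, affects both groups alike. I'll keep 1,250 voxels and report the mean paired difference with its interval.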